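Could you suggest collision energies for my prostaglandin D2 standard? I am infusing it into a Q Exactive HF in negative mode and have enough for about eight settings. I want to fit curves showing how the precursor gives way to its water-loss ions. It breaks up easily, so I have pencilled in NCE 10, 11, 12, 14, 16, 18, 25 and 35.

Six of those settings may give the same spectrum. On this instrument, lipid mediator intensities often barely change below about NCE 18, and fragility guarantees no exception.

First compare replicate scans at 10, 18 and 20, since the edge of this plateau can vary. If 10 and 18 agree within scatter and 20 differs, finish with 22, 24, 27, 32 and 40. If all three agree, search higher. Add lower settings only if 10 and 18 differ. Fit from the edge upward, and report predictions only above it.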